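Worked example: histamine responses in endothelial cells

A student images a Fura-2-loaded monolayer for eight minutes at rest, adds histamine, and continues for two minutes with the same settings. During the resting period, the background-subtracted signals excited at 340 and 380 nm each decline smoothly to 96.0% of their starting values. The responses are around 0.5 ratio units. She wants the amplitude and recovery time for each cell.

A resting Fura-2 ratio drifts when its two signals fade at different rates. Such recordings need an exponential fitted before the stimulus, extrapolated and divided out. Here, however, both signals lose the same fraction over a period much longer than the response, so the loss cancels in the ratio.

The ordinary analysis therefore applies. Subtract each cell's mean resting ratio, and read the peak A at time tp. Fit the decline with A·exp[−(t − tp)/τ], inspect the residuals, and report A and the recovery time τ.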